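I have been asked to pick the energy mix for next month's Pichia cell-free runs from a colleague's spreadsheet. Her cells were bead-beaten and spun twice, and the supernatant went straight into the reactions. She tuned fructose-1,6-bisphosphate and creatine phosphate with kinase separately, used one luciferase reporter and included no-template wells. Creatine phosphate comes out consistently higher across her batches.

I would distrust this ranking if the lysate had been gel-filtered or dialysed. Those treatments probably remove small molecules that glycolysis needs, making fructose bisphosphate look unfairly weak, and I would then remake the lysate without them.

Here, though, the supernatant went directly into the reactions, so no desalting loss occurred. Both mixes were also tuned and read with the same reporter. I will subtract the blanks, summarise the within-batch differences with a confidence interval, and recommend creatine phosphate with kinase on that basis. No new preparation is needed.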